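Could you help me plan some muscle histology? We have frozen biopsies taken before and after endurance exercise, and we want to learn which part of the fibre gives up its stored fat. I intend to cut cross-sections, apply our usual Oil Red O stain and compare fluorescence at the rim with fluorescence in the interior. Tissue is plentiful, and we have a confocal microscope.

Use BODIPY 493/503 for the regional comparison. Oil Red O shifts apparent storage towards the rim and can show loss only there when BODIPY shows similar losses throughout. Its high background may conceal droplets, and it may also stain membrane lipids. Because every section shares the bias, a misleading pattern can be both consistent and significant.

1. Mount each person's paired cryosections on one slide and fix them. Label fibre type and laminin, then apply BODIPY for 20 minutes in darkness.
2. Excite at 488 nm and state your emission window. Collecting at 570–650 nm, well above the green peak, has been proposed to favour triglyceride.
3. Finish imaging within about a day, since droplet counts can decline even while stained area holds.
4. Use the laminin outline to separate a peripheral band from the centre. Try both 2 µm and 5 µm, as the narrower band may better represent the subsarcolemmal pool.
5. With uniform thresholds, calculate content as 100 × stained area / region area. Record droplet density and size as well, and test the region-by-time interaction.
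6. Begin with at least 13 fibres per type per biopsy. Repeatedly subsample a larger pilot set to see where your means settle.
7. Measure the same fibres in serial sections and calculate the coefficient of variation as 100 × SD / mean. Expect roughly 6%, and check that your effect exceeds your own value.

Oil Red O remains reasonable for ranking fibre types or detecting whole-fibre depletion, although absolute values differ between dyes. Any regional result from it alone should be described as a staining change that may miss central loss.

The evidence for preferring BODIPY is limited, and that dye is not proven unbiased. Stain some adjacent sections with each dye to check their agreement, and use electron microscopy if you need independent confirmation.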